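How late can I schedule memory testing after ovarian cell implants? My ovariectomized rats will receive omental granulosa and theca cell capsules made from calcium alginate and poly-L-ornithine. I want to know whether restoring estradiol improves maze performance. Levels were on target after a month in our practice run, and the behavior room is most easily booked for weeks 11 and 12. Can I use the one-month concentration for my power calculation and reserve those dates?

Find out what estradiol is doing in weeks 11 and 12 before committing. With this formulation it can begin dropping between roughly days 40 and 60, while remaining above untreated values. You might power the experiment for an exposure the rats no longer receive, then misread a weak result as estradiol having no effect on memory.

Run a pilot with weekly estradiol through day 90, including intact and empty-capsule animals. Steady progesterone, low FSH and LH, and viable explants are no substitute, since all can persist during the drop. Subtract the empty-capsule mean from the treated mean at days 30 and 90, then divide the later difference by the earlier. A ratio near one with a flat weekly trend supports your booking. That could well happen, as reports on calcium gels conflict for unknown reasons.

If only estradiol slides, investigate the gel, including mineral staining, before luteinization. Either test behavior before day 40 or compare strontium with calcium crosslinking, each with matching empty capsules. Strontium rests on limited evidence, so confirm it works, then base your calculation on levels measured in the testing weeks.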